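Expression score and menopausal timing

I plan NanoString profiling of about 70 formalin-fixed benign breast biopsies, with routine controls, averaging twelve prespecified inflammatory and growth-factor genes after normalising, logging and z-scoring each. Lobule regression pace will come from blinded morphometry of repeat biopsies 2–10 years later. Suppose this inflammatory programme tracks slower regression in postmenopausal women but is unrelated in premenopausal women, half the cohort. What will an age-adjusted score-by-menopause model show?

I first wonder whether one gene could run the score. Raw counts may differ a thousandfold, but logging and z-scoring give each gene equal variance and a twelfth of the weight. If only one of twelve independent genes correlated with regression at 0.5, the score would correlate at only about 0.15. Dominance is therefore unlikely for a shared programme, and dropping each gene in turn would confirm that.

Next I compare signal with noise. With about 35 women per group, the difference between two correlations has a standard error of roughly 0.25. A postmenopausal correlation of 0.4 against zero would give a significant interaction only about 40% of the time, while 0.6 would do so about 80% of the time. That limits precision without changing the direction. Age overlaps with menopause, but adjusting for it should leave the within-group score slopes estimable.

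I expect higher scores to track slower regression in postmenopausal women, with a slope near zero in premenopausal women. If faster regression is coded as larger and premenopause is the reference, the score coefficient will be near zero and the interaction negative. I would report both slopes and the interaction's confidence interval, which may include zero unless the association is strong.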